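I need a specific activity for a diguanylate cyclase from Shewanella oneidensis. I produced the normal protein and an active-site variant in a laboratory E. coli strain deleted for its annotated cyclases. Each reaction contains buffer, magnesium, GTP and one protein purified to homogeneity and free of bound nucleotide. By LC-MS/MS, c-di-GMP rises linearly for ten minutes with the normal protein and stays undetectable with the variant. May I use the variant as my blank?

Most people would take the variant as the blank and fit the active enzyme's initial slope, and that is correct here. Each tube holds a single purified, nucleotide-free protein, so there is no second source of c-di-GMP for the variant to suppress.

The choice would matter if you were measuring pools inside the deletion strain. Such cells can retain nearly wild-type c-di-GMP, with possible sources including pseudogenes whose catalytic domains persist after a premature stop. Expressing dead cyclase can hide that pool. This does not hold in every lab's hands, so check with empty vector if you later work in cells. Purification has removed those sources from your present assay.

Convert peak areas to nanomoles of c-di-GMP per reaction and fit amount against time over the linear interval. Divide the slope by milligrams of enzyme to obtain specific activity in nmol per minute per mg. The blank has no measurable slope to subtract, so report it as below your detection limit. Give the temperature, pH, and GTP and enzyme concentrations with the result.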